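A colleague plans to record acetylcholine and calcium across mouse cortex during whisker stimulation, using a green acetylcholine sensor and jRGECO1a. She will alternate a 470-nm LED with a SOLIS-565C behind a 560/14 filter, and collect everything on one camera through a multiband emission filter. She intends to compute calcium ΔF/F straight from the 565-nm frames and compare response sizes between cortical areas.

The plan needs one more filter and one control. It assumes that the red frames are clean because green sensors barely absorb at 565 nm. Her LED, however, has a secondary peak near 425 nm that can get through the 560/14, and the multiband filter would pass any green fluorescence it excites. Whether the amount matters is unsettled, but extra baseline light would shrink her calcium ΔF/F most where the green sensor is relatively bright.

She should put a 450-nm longpass in that LED's excitation path as a cheap precaution. She should then image a mouse expressing only the green sensor, and a matched nonexpressing mouse, under both LEDs at her working powers and exposures. After subtracting the blank, she should divide the 565-nm signal by the 470-nm signal and multiply by the green brightness of her experimental mice.

If the result is appreciable beside jRGECO1a, she should compare with and without the longpass. A drop beyond ordinary transmission loss reveals violet leakage, while no such drop points to direct excitation or a mismatched blank. If it is negligible, she can analyze the red frames as planned.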